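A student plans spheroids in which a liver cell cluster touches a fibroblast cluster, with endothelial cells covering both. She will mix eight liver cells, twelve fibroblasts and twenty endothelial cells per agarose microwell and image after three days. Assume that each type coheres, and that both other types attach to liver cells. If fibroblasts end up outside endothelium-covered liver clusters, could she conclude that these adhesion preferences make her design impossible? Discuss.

Model answer: Two populations are drawing on one finite surface, at only one ratio. In such contests, the loser's share depends on how many rivals are present as well as on their strength. In peptide database searches, for example, adding dubious candidates lets them win spectra from true sequences, which regain them when the search is rerun with fewer rivals.

The liver surface is equivalent to the spectra, and endothelial cells may be taking it from fibroblasts. She could thus abandon a workable design.

She cannot draw that conclusion, because cell number can alter architecture while preferences stay constant. In mouse embryo models, extraembryonic endoderm cells bind embryonic stem cells more strongly than trophoblast cells do. About five permit trophoblast attachment, but ten can enclose the embryonic cluster first. That finding varies between laboratories, and for liver spheroids it is merely grounds for a test. She should rank the adhesions by contact angles in cell pairs, then try five, ten and twenty endothelial cells with the rest fixed, imaging on days 1 and 3. If competition is responsible, lower doses should restore liver–fibroblast contact, and she should choose one that still coats both.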